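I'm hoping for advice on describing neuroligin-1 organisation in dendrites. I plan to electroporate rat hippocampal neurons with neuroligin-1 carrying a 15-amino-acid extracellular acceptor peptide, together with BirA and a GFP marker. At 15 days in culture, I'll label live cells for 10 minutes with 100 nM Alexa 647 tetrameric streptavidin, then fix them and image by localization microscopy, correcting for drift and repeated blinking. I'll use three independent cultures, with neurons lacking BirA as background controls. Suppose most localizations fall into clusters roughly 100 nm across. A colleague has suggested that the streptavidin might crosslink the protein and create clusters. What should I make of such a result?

I'll follow the protein from synthesis to the final image. BirA biotinylates its acceptor peptide in the secretory pathway, and neuroligin-1 reaches the surface as a dimer, so each unit can carry two biotins. Much of it then diffuses in the membrane. Streptavidin arrives with four binding sites and essentially never lets go. A four-armed linker meeting a mobile, two-handled protein can build chains and networks, and ten minutes on live cells gives ample time for encounters.

Could 100 nM streptavidin cap every biotin before bridging happens? I doubt it. Binding from solution takes roughly seconds or longer, while a bound tetramer can meet neighbouring dimers on a similar timescale, especially with overexpression. Gathering just several dimers could draw diffuse signal into apparent nanoclusters, so the effect could account for much of your result. Fixation then preserves whatever has formed. The bulky probe may also label crowded synaptic clefts poorly, leaving the native synaptic pool underrepresented.

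Neither correction helps, because these would be real groups of molecules, and neurons lacking BirA only test nonspecific binding.

I therefore think your colleague is probably right that the label creates or enlarges clusters, and I wouldn't report their size or the clustered fraction as native organisation. I'd repeat with monomeric or monovalent streptavidin at comparable labelling density, and also label after thorough fixation, using a postsynaptic marker. I expect more diffuse dendritic signal, with some genuine synaptic enrichment. Only domains that survive those comparisons should be attributed to neuroligin-1 itself.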